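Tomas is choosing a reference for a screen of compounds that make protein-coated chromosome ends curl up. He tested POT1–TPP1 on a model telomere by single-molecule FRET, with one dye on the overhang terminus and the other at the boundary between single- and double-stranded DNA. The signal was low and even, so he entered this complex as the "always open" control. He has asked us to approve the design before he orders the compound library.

Hold the order until the control has been tested from other labeling positions. The untreated complex may already curl toward a part of the duplex away from the boundary dye. If so, the screen could miss compounds that stabilize that loop, while scoring a mere change of landing site as new looping.

Tomas should leave the terminal donor alone and run three acceptor placements side by side: the boundary, about four base pairs into the duplex, and about eight. FRET depends so steeply on distance that these small moves can expose much larger excursions.

For each placement, he should measure free DNA and the bound baseline, then examine hundreds of individual traces with frames no longer than 100 ms. Washout, a protein titration, and competitor DNA will help distinguish internal motion from protein exchange.

He should screen with whichever construct gives the widest reproducible range, using its untreated dynamic fraction as the reference. Evidence for these placement effects is limited to one system in vitro, so he cannot assume which position will win.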